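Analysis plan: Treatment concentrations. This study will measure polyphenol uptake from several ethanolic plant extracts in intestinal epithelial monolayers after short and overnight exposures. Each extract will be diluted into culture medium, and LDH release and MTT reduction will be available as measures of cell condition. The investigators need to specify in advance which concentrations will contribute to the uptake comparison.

Because a high extract dose can pass while lower ones damage membranes, each exposure time will have a twofold series covering and extending well below the working concentrations. LDH release will equal 100 × (treated − vehicle) / (lysis − vehicle), and MTT will never override it. Precipitation will be estimated at 370 nm before and after spinning cell-free mixtures. Dye exclusion will replace LDH if any dilution lowers a fixed lysate's signal relative to vehicle. Only tested concentrations below the lowest exceeding 10% release will enter the comparison, with leakage also measured in the uptake wells.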